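A wash containing 1% Empigen, a harsh detergent, strips loosely bound proteins from RNA. Yet the exon junction complex, a protein assembly that locks around spliced RNA, stays on, and even a subunit held indirectly still brings the RNA down with it. A firmly held part can thus outlast a treatment that disrupts its surroundings.

Consider a case from microscopy.

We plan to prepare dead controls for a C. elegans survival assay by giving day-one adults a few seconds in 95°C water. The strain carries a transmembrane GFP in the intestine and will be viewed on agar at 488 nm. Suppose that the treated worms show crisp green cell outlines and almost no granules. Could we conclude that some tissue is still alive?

The inference treats a signal as proof that the whole system survived, although detection needs only one durable piece. Hot water corresponds to the detergent, and anchored GFP to the locked complex. Scoring green as alive would therefore overestimate survival. The resemblance is one of pattern, since the mechanism in worms is unknown.

Briefly heated adults are dead, but their membrane-anchored reporters generally keep both brightness and position. Separately, heat nearly eliminates gut autofluorescence at 488 and 561 nm, which accounts for the missing granules. Score survival by response to touch. To confirm that the outlines are GFP, heat untagged worms too, and image both beside live siblings with identical settings. Check any other reporter afresh, because soluble, peripheral membrane, nuclear interior and mitochondrial ones preserve poorly.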